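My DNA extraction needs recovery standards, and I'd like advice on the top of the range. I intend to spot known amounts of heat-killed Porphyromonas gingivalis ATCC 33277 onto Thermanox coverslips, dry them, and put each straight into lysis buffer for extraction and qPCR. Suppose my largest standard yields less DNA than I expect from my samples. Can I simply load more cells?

Yes, load more. The case in which extra cells can backfire is live growth of this strain alone on Thermanox. There, heavier seeding can weaken or prevent the biofilm, and an A600 of 0.01 is the place to start because it gives clear staining in three days despite daily feeding. Your cells are dead, dried in place and extracted without a rinse. No biofilm has to form, so what you pipette is what enters the extraction.

Prepare a series from one well-mixed stock of known concentration, extending it far enough to bracket your samples. Concentrate the stock if necessary to keep the spot volume constant. Dry replicate coverslips at each level, include one with diluent only, and extract them just as you will extract the samples.

For each level, calculate percent recovery as 100 times the genome copies recovered divided by the copies applied, allowing for the fraction of extract used in the reaction. Go ahead and raise the top standard until it covers your expected range.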